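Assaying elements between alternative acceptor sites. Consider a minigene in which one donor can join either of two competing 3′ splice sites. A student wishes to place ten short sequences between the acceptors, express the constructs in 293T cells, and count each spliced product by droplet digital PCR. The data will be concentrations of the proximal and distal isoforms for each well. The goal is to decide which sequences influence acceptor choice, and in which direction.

Most people would begin with one filler sequence and treat its isoform ratio as zero effect. Yet fillers between competing 3′ sites disagree in 293T cells, and even those without known motifs deviate in either direction. Digital counting cannot correct this, since it faithfully measures whatever splicing the filler produces. One filler can thus conceal an active sequence or make an inert one appear active.

Use six to nine unrelated fillers of matching length instead. Screen them for exonic enhancers and silencers and for all family members of conserved intronic motifs five to seven bases long. Transfect them with the candidates in triplicate and compute distal / (distal + proximal). Discard, and report, only fillers that contain a motif and behave as it predicts.

Apply a t test at p < 0.01 against the remaining fillers' average, then check suppressors against the most suppressive filler, accepting that weak ones may fail. The panel exposes scatter, though a gain in accuracy is unproven. Since fillers can themselves test significant, reserve confident calls for sequences that also stand clear of the panel's spread.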